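How can a precise comparison miss a real effect? An antiviral coating is usually scored against the bare material beneath it. But stainless steel can itself sharply reduce recoverable virus during long wet contact, so a working coating may score nothing, however tight the replicates.

Similarly, one mouse line carries inserted DNA that allows the Atf4 gene to be deleted on demand. The insertion alone disrupts splicing, leaving controls without the protein and deletion without apparent consequence. Each reference already does the treatment's work.

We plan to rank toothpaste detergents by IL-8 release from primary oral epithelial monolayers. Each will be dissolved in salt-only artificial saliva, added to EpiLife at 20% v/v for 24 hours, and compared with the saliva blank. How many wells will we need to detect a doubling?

That calculation assumes a quiet baseline, and a stimulated one shrinks fold changes. Saliva stands where the steel and the insertion did: a detergent that would double resting secretion might barely register, and extra wells won't restore the ratio.

Salt-only saliva at 5–20% can raise IL-8 here by up to about 15-fold while viability looks normal, though the size is uncertain and the cause unknown. Unlike an insertion, it can be diluted, so settle that first.

1. Pilot blanks at 1–20% against medium alone.
2. Keep the highest level within a preset tolerance. Otherwise dissolve in medium, or pilot 3D tissue, which lacks a consistent IL-8 rise.
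3. Calculate replicates from the variability under those conditions, and repeat across donors.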